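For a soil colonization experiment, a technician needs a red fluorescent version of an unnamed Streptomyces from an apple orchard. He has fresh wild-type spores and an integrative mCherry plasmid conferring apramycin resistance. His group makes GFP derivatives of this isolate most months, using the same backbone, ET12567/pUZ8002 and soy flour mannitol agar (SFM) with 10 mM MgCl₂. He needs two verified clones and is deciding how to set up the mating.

**1. When would relying on SFM alone be risky, and does that apply here?**

It is risky when a recipient has never been conjugated, because some isolates grow on SFM without yielding exconjugants. Casein starch agar and a second donor then belong in the first attempt. This isolate, however, regularly accepts the same backbone on SFM. Exchanging the fluorescent protein gives him no reason to screen media or donors.

**2. How should he proceed?**

He should follow the group's working protocol. That means preparing spores as usual, mixing them with washed ET12567/pUZ8002 carrying the mCherry plasmid, and plating on SFM with magnesium. After overnight mating at 30 °C, he overlays with the established doses of nalidixic acid and apramycin. He then purifies several resistant colonies, provided that a plasmid-free donor control has given none.

**3. What shows that the job is finished?**

Two clones should each give PCR products for both integration junctions and none for the empty attachment site. Their red signal should also clearly exceed the autofluorescence of untagged hyphae at the same exposure.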